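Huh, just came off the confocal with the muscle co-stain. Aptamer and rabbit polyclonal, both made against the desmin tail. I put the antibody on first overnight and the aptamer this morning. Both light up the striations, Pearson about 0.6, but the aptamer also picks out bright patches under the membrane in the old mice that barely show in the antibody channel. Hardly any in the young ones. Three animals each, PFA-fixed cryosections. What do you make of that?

My best bet is that the patches are real desmin accumulations, which do occur under the membrane in ageing muscle. A small aptamer could enter dense, crosslinked material that excludes IgG. Or it may bind a part of the tail that the polyclonal doesn't cover and that stays exposed in the patches. The overnight antibody may also have occupied any shared sites on the striations, making the patches look relatively brighter.

There are two other candidates:

- Lipofuscin fits the age and location very well, so rule it out first. Image an unstained old section at identical settings, looking for granules that glow across several channels.
- The oligo or dye may be sticking to something else, such as peripheral nuclei or the tubular aggregates common in old male mice. Run a scrambled aptamer with the same dye, plus DAPI. If it sticks, add 0.1 mg/mL salmon sperm DNA and some dextran sulfate.

If both controls are clean, stain adjacent sections with aptamer alone, antibody alone after citrate retrieval, and an antibody against another desmin region. Antibody signal in the patches would support masked desmin, and alpha B-crystallin or p62 would support aggregates. Also try competing the aptamer with about a 50-fold molar excess of soluble desmin tail, which should dim the patches but spare an unrelated aptamer's staining. Unfixed sections are a good fallback if you have frozen tissue left.

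The Pearson value says little here because the patches themselves pull it down. Calculate it for striations separately, and score the fraction of fibres with patches per mouse, blind to age.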